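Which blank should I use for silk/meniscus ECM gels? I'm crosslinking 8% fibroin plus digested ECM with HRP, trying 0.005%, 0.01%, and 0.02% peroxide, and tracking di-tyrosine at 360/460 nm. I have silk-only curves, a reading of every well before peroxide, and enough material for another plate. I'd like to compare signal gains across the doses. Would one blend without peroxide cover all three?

No. With HRP present, peroxide lowers ECM background for approximately ten minutes, and your highest dose should lower it most. Both that blank and your initial readings miss this.

Run matching ECM alone with HRP at every peroxide dose. Find where each averaged trace bottoms out, since timing may vary by batch, and subtract that minimum from subsequent readings. Report the drop too. Subtract starting values from silk and blends, then plot each blend beside silk plus rezeroed ECM. They may disagree, so subtracting ECM won't necessarily isolate silk crosslinking.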